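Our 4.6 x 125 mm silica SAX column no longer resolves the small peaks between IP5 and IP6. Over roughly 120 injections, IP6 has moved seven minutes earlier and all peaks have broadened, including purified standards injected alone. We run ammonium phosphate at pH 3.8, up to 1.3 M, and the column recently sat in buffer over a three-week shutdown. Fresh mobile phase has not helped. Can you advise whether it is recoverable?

Probably not, so order a replacement. Earlier elution with broad standards in fresh buffer points to lost bonded phase and a deteriorating bed. Concentrated phosphate attacks silica even at pH 3.8, so 120 injections is a reasonable life, and the shutdown probably finished it off.

I would give recovery one afternoon:

1. Check flow, fittings and gradient delivery, and inject a standard without the guard, if fitted. If the peaks sharpen, replace the guard.
2. Wash with 30 mL of water, starting slowly, to dissolve salt deposits. Follow with 30 mL of your strongest buffer to remove bound contaminants, then rinse and fully re-equilibrate.
3. Run IP5 and IP6 standards against an early trace. If retention and width remain poor, retire the column. A shallower gradient may keep it useful for major peaks, but is unlikely to rescue the small ones.

Buy the same packing to keep your method, or the 250 mm version if those minor peaks justify longer runs. Confirm retention times with standards, and keep precious extracts neutralized at -80 °C until then.

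To extend the new column's life, use a guard and flush with water after each day's runs. For shutdowns, use the manufacturer's storage solvent, always after water because phosphate precipitates in organic solvent.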